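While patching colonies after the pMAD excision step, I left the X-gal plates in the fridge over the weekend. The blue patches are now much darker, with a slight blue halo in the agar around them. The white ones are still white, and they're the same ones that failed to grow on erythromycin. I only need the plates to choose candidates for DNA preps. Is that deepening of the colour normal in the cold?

Yes, that's normal. Beta-galactosidase keeps working slowly in the fridge, so blue pigment accumulates, and a little released enzyme or cleavage product spreads into the agar to make the halo. Chilling actually makes the scoring easier.

Your white, erythromycin-sensitive patches are the ones to take. Excision can restore the wild type as well as leave the deletion, so screen about a dozen by PCR with primers outside the homology arms.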